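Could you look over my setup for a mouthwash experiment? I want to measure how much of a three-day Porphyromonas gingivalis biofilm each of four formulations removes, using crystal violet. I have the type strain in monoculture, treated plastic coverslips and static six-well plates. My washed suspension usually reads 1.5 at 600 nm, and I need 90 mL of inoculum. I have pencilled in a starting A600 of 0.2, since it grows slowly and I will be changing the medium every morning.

Change that 0.2 to 0.01. A removal assay needs firmly attached controls, and generous seeding can leave this species with less biofilm, sometimes none. You do not need extra cells to offset the morning changes.

1. Leave brain heart infusion containing hemin and menadione under anaerobic conditions for 48 hours or longer.
2. Resuspend a 48-hour culture in it after a single PBS wash.
3. Multiply the target density by the total volume and divide by the stock reading. For you, 0.01 × 90 ÷ 1.5 gives 0.6 mL, added to 89.4 mL of medium.
4. Incubate anaerobically for three days, renewing about three-quarters of the medium daily, then rinse gently once with PBS before treatment.

The penalty for heavy seeding comes from a single laboratory and has no established cutoff. Run an untreated pilot at 0.003, 0.01, 0.03, 0.1 and 0.3 with three independent cultures, and select on stain retained after rinsing above a medium-only coverslip. If controls stain faintly under cloudy broth, try a lighter inoculum first. If the broth stays clear too, look for oxygen exposure or a nonviable starter.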